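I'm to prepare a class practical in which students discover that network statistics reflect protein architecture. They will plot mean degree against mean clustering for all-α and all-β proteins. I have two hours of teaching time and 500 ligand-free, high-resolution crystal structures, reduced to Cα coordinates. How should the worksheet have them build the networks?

The students' picture will rest on a rule that converts distance into contact. Set such a rule too generously and unlike shapes become similarly connected, making informative statistics seem empty.

If I prescribe the familiar 7–8.5 Å, their clouds will overlap, probably because both folds then abound in triangles. They'll leave believing that averages can't see architecture without sequence separation.

The cutoff is the main reason for that overlap, so I'll have them vary it. The same averages part the classes near 5.5 Å, but the window is narrow, and at 5.0 Å clustering almost disappears and the classes trade places. The worksheet will specify keeping chain neighbours and stepping by 0.1 Å from 5.0 to 6.0 Å, then by 0.5 Å to 8.5 Å. Everyone will use all 500 proteins, choose a cutoff on training families, test it on the rest, and record how wide the working range is.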